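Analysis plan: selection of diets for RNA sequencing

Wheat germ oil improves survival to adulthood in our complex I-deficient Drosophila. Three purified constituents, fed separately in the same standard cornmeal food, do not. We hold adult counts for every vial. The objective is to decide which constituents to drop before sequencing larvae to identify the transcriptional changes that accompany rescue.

No constituent will be dropped yet. Standard food usually contains nipagin, a preservative that can harm mitochondria and conceal a purified compound's benefit even while the oil works. We will first rear mutants and healthy controls on no supplement, oil and each constituent, with and without nipagin, at unchanged doses. With vials as replicates, we will estimate each survival gain over the matching unsupplemented food, and the difference in gain between foods, with confidence intervals. Constituents that rescue without nipagin will be sequenced on that food. Evidence for such masking is narrow, so this test will decide.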